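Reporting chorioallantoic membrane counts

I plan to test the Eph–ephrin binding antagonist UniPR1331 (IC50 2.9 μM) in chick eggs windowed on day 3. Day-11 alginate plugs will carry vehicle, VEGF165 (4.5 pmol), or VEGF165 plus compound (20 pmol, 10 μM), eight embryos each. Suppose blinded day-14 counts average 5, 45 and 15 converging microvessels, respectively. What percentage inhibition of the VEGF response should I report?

The vehicle plugs attract 5 vessels without added growth factor, so that baseline must be subtracted from both VEGF groups. VEGF165 alone induces 45 − 5 = 40 vessels, and with UniPR1331 it induces 15 − 5 = 10. The compound therefore removes 30 of the 40 induced vessels. Comparing the raw counts would give 67%, but that includes background vessels that are not part of the VEGF response.

Could the compound be acting directly on VEGFR2 as well as on Eph–ephrin binding? These counts cannot distinguish the two routes, and that would matter for a claim about mechanism. Your figure, however, describes how much of the VEGF response is lost with the compound present, and it is the same whichever target is responsible.

Give the three group means with their spread and n = 8 embryos each, and calculate inhibition as 100 × (45 − 15)/(45 − 5). Report that UniPR1331, at 20 pmol per plug, inhibited the VEGF165-induced angiogenic response by 75%.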